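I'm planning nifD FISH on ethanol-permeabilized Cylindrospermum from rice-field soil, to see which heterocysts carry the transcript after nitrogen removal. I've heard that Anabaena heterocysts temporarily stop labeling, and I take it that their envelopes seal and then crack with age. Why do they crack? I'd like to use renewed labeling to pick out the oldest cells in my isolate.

Cracking is more than the observation establishes. With cox2 probes and ethanol treatment, PCC 7120 heterocysts label up to about 20 hours, fail to at 24, and label at 48, when some positives look fully mature. An envelope barrier is a persuasive reading of the blank. The return is harder to assign: aging walls could grow leaky, but the positives could also be younger cells with thick walls that are still unsealed. Those accounts imply opposite ages, so labeling cannot identify your oldest cells.

For your isolate, first find out whether and when labeling pauses. Fix portions of one culture at about 16, 24, 36 and 48 hours, and permeabilize them identically. Compare nifD, ribosomal RNA and no-probe preparations. Set aside times when ribosomal signal appears only in vegetative cells, and check apparent nifD losses by RT-qPCR.

Run that pilot to the end even if a sample is blank, and classify the heterocysts as developing or mature from chlorophyll fluorescence and envelope thickness.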